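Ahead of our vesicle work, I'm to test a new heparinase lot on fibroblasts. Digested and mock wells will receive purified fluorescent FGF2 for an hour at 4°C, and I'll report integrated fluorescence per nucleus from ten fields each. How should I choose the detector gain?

Uneven seeding is the obvious concern, but dividing by nuclei covers that.

Choosing gain means predicting which sample is brightest, and predictions borrowed from blockers can fail through a second action. Prolonged methotrexate, for example, hides folate metabolism's part in recovery from oxidation, possibly by inhibiting another enzyme. Similarly, heparin can block fibroblast vesicles although removing heparan sulfate doubles their binding or more. Labs differ on that, so our later vesicle assay must check for a several-fold increase.

This prediction, though, rests on no blocker. FGF2 is a textbook heparan sulfate ligand, and the sugar supplies most of its binding sites on cells. Active enzyme will lower the signal. I'll set gain on the mock wells, just below saturation, and hold it fixed across the plate.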